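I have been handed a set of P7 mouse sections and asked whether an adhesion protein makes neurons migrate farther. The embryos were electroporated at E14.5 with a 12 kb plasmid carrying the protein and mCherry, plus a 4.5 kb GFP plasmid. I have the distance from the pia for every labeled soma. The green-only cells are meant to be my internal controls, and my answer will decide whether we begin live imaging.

I should repeat this with equally long, similarly supercoiled plasmids before crediting the protein. Dilution suggests that the large construct would mark deep cells, yet large plasmids favor later-born, superficial neurons. Small ones apparently penetrate farther from the ventricle, also reaching earlier-born cells that settle deeper. My controls could therefore lie tens of micrometers lower even if the protein does nothing. The mechanism is inferred, so I will also pair the original GFP with an inert 12 kb mCherry plasmid. A similar within-brain offset would undercut our case for live imaging.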